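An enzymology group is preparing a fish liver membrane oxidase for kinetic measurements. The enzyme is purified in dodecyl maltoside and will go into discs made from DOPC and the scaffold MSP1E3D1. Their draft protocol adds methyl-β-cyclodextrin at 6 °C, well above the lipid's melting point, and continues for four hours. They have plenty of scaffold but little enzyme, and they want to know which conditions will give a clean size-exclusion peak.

The telling detail is that cyclodextrin will act at 6 °C.

**1. Why does that matter if the lipid is melted?**

Cyclodextrin binds detergent rapidly, and lipid exchange seems to need warmth to keep pace. Chilled DOPC can therefore produce a meagre, mixed population of discs, and additional hours should not be trusted to improve it.

**2. How should the group choose conditions?**

The starting point is 5 minutes of prewarming at 30 °C, one rapid equimolar addition of cyclodextrin, and 10–15 warm minutes before chilling. That schedule was developed for C12E8 and MSP1D1, so they should first test empty discs with their own reagents. They can try 6, 20, 25 and 30 °C for 10, 15 and 60 minutes, comparing peak height and width at 280 nm.

**3. What if the fish enzyme is heat-sensitive?**

They should reconstitute a small portion, redissolve it with detergent and substrate, and compare turnover per enzyme against untreated stock. The right temperature is the lowest that delivers both a sharp peak and preserved activity.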